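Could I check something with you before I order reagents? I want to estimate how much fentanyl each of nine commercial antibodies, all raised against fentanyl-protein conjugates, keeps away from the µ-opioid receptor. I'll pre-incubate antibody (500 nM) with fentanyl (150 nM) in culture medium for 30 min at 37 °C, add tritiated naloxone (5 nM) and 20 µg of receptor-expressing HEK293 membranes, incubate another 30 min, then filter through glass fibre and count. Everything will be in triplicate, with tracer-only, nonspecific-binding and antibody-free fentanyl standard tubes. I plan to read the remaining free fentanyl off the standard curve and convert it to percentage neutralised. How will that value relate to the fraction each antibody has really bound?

It helps to follow a fentanyl molecule through your tube. It first meets up to 1,000 nM of binding sites, assuming intact, active IgG, against 150 nM of drug. Thirty minutes is ample for it to settle between bound and free states. When the membranes arrive, could receptors pull it off the antibody? They would need to take up an appreciable share of the drug, but 20 µg of membranes at a few picomoles per milligram supplies roughly 0.1 pmol, below 1 nM in a typical assay volume. That barely disturbs the balance, provided the additions dilute it little. Filtration then records tracer occupancy already established in solution.

The naloxone molecule meets a hundredfold excess of antibody too, and its capture would lower counts and make neutralisation look weaker. What matters, though, is affinity. Losing half the tracer would require a dissociation constant of about 1 µM, and losing a tenth about 10 µM. Naloxone's rigid morphinan structure is very different from fentanyl's flexible anilidopiperidine, and antibodies raised against fentanyl generally discriminate strongly between them. Nor have they any particular reason to obstruct the receptor. I would not expect interference, and an antibody-plus-tracer tube without fentanyl would confirm that cheaply.

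The remaining limit is resolution. Once almost all the fentanyl is captured, counts approach the tracer-only plateau, where small amounts of free drug become indistinguishable.

Your percentage neutralised should therefore closely track the fraction really bound, so go ahead and order. Prepare the standards in the same medium with the same timing, and calculate 100 × (1 − free/total) using final concentrations. Report antibodies on the plateau as exceeding the curve's measurable limit, and retest them at lower antibody concentrations if you want to rank them.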